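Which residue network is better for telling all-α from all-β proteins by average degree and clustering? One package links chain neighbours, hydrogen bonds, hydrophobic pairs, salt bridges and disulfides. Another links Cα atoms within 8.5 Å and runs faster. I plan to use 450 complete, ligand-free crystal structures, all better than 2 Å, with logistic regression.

Best answer: Your packages differ in how selectively they admit links. An undiscriminating rule can give unlike structures similar connectivity, and averaging afterwards won't recover the contrast.

The 8.5 Å rule does that here, probably because sheets and helices both become rich in triangles. You'd see overlapping classes and might blame the averages for ignoring sequence separation.

The cutoff is the main culprit, so take the first package. Start with a hydrogen-bond distance of 3.8 Å and tune that before anything else. Separation persists over roughly 3.4–5.0 Å but fails at 3.2 Å, and all-α proteins should score higher on both measures. If you need the faster package, sweep its cutoff from 5.0 to 8.5 Å, finely below 6 Å. It works near 5.5 Å, but that narrow window collapses by 5.0 Å. With either package, tune on training data and test on separate families.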